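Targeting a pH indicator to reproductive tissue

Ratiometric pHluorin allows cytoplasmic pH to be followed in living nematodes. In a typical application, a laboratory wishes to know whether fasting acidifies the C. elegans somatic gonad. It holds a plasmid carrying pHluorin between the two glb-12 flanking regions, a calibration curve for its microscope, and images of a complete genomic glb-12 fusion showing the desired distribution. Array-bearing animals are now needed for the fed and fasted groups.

Begin by comparing the construct with the reporter that defined the pattern. Here the plasmid omits the gene's own introns, on which somatic gonad expression from these flanks depends. Artificial introns cannot fill that role. A ratio taken from a nonexpressing gonad would mostly reflect background fluorescence.

Co-injection restores the missing DNA without further cloning. Copy intron 1, the region covering introns 2 and 3, and intron 4 from genomic DNA by PCR. After purification, bring each short fragment to 2–6 ng/µL in a mix with the indicator construct (50 ng/µL) and myo-2p::mCherry (2.5 ng/µL).

Experience with this approach is qualitative and limited to linear constructs, so it is sensible to amplify the cassette from the plasmid too. If the circular form is used and expresses poorly, change to the linear one or build the introns in.

Before fasting any worms, image a minimum of ten from several lines. Judge their somatic gonads against the genomic fusion and lines injected without fragments. Expression will be mosaic, so admit only clearly labeled gonads to either group.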